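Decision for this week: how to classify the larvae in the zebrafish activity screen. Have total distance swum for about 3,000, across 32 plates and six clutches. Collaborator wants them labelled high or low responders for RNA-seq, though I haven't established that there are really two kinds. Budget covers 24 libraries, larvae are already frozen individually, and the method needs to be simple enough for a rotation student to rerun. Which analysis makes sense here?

I'd rank the larvae within each plate and clutch and sequence the extremes, which works whether or not there are two kinds.

First exclude dead or malformed larvae and tracking failures, which would otherwise fill your low group. Convert distance to a percentile within each plate and clutch, and within treatment if there are several. Label the top and bottom 15% high and low. For 24 libraries, make two high and two low pools per clutch, with about eight to ten larvae each, drawing both from the same plates and balancing edge wells. Extract in mixed batches and use clutch plus group as the DESeq2 design, remembering that you have six independent clutches. One short script with a fixed seed can produce the picking list.

Before thawing anything, plot a histogram of plate-centred distances for each clutch. A mixture model is only worthwhile if two humps recur, since skew alone can make it report two groups. If you care more about whether expression tracks activity gradually, sequence one pool per quartile per clutch instead.

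Tell your collaborator these are high and low activity tails, as "responder" implies a change from baseline that total distance alone doesn't measure.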